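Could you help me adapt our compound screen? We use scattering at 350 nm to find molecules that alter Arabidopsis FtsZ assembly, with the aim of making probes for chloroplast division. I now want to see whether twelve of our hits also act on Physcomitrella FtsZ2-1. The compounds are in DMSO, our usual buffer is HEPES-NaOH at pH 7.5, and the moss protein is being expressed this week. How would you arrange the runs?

Give the moss protein its own buffer before testing any compounds. It aggregates around neutral pH, so your present assay could score a change in clumping as a change in assembly. Sodium from the NaOH inhibits it, and extra KCl causes precipitation.

Keep it at pH 9.5 from lysis, remove the tag with 0.5 mM GDP present, and screen in 37.5 mM glycine brought to pH 10 with KOH, plus 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Start reactions at 25 °C with 7.5 µM protein and 5 mM GTP. First confirm by electron microscopy that filaments form only with GTP at your DMSO concentration.

For each hit, include a solvent control, a sample without GTP and a compound-only blank. Check that the compound stays intact and dissolved at pH 10.

Leave Arabidopsis FtsZ in conventional buffer, where it works. A difference in potency could then reflect pH as well as species, since alkalinity can alter a compound's charge. The moss recipe has had little testing, so spin a pilot sample and check protein recovery in the supernatant.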